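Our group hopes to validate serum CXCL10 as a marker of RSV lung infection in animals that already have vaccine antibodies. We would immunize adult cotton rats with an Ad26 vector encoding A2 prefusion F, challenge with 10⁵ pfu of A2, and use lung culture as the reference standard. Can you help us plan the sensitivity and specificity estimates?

Sensitivity requires culture-positive cases, and A2 will give you almost none among seropositive animals. Moving to 10⁶ pfu adds hardly any and tends to inflame the alveoli, which could confound your marker.

Change both dose and strain. Vaccinate intramuscularly once with 2×10⁵ particles, confirm antibodies at week 7, and inoculate intranasally with 10⁵ pfu of RSV B Wash 18537. Collect paired blood and lungs five days later. About one vaccinee in two should be a seropositive case, so enroll at least double your required case count and estimate specificity from the seropositive, culture-negative animals.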